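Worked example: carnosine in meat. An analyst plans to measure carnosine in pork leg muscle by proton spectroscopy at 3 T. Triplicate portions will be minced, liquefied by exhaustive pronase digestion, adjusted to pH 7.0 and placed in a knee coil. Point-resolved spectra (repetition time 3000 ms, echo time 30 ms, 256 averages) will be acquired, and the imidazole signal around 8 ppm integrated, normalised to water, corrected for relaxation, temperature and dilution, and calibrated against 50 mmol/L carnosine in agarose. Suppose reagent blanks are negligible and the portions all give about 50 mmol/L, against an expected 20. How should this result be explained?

I need to account for an extra 30 mmol/L of something resonating near 8 ppm. That signal comes from the imidazole C2 proton, which histidine shares with carnosine. In intact muscle I wouldn't worry about protein histidine, because large or immobilised proteins lose their signal well before a 30 ms echo. Exhaustive pronase digestion changes that, releasing amino acids and short peptides that tumble quickly and give sharp, persistent signals.

Is there enough? Pork contains roughly 200 g of protein per kilogram, of which about 2.5% is histidine. That gives around 5 g, or 30–35 mmol per kilogram, which closely matches the excess. At pH 7, the released histidine species resonate within a few tenths of a ppm of carnosine, so an integral around 8 ppm at 3 T can readily include them.

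I also wonder about relaxation differences between the digest and agarose, but these have been corrected for, and a residual error of 2.5-fold is unlikely. The clean blanks exclude signal from the enzyme, but they contain no meat protein, and the triplicates all share the same digestion.

My reading is that the meat probably contains about the expected 20 mmol/L of carnosine, with roughly 30 mmol/L contributed by protein histidine made visible by digestion. I would measure intact muscle or a deproteinised extract of undigested meat, expecting about 20. Chromatography that separates carnosine from histidine and its peptides would confirm the explanation.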